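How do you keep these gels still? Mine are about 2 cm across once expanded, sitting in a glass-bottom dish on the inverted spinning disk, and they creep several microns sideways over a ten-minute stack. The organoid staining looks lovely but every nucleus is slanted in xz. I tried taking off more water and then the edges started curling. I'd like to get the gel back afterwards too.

Stick the gel down with poly-L-lysine. It is sliding on a film of water, and the curling came from drying, so you want a dry contact underneath and humid air above.

- Cover clean glass with 0.1% poly-L-lysine for 20 minutes, rinse three times with water and let it dry.
- Expand the gel fully, then trim it to lie entirely on the glass, since catching the plastic rim stops it seating. Smaller pieces hold better.
- Wick the underside dry and lower it once, sample side down. Sliding it about spoils the grip.
- After a few minutes, add a drop of water on top, put wet tissue around the dish edge and close the lid. Let it settle on the stage for 15 minutes.

To recover it, flood with PBS so that it shrinks and loosens, then ease it off with a soft brush. It will re-expand in water. Polylysine occasionally tears gels, so try an offcut first. For a precious sample, or if it still creeps, use a collar of 2% low-melting agarose made in water, which you can cut away afterwards.

Check by imaging one plane for ten minutes. If dirt on the glass moves too, the dish or stage is drifting. Your existing stacks may be rescued by correcting the shear, provided the creep was steady.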